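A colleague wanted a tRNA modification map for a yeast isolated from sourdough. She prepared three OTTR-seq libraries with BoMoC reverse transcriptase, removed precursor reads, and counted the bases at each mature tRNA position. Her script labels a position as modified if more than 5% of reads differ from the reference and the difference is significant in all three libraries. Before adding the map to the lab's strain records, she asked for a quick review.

Split the rate cutoff by reference base, starting with more than 10% for G or C and more than 5% for A or U. In archaeal libraries made with this enzyme, apparently unmodified G and C often exceed 5%, so the present script risks labeling background as modification. Deep coverage makes those sites significant, and systematic errors recur in all three libraries.

Keep a significance requirement too. Test each site against the 75th percentile of rates for its reference base, and require a Benjamini–Hochberg adjusted p below 0.05. Sites passing both filters are high-confidence. List significant sites below their cutoff as moderate-confidence, since some will be real.

These cutoffs were chosen empirically in archaea, so recalibrate them for this yeast. Plot each base's rates on a log scale, separating known yeast modification sites from the rest, and raise a cutoff if much of the background exceeds it. Confirm that m²₂G26 and m¹G37 are recovered. The strain record should also state that pseudouridine, dihydrouridine and ribose methylations are largely invisible to this assay.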